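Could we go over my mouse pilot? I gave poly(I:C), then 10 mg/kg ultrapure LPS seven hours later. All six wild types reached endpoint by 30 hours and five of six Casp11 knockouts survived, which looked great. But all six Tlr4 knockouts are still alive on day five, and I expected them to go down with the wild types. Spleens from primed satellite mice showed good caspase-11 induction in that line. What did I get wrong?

Your LPS dose is probably too low to kill without TLR4. Poly(I:C) supplies caspase-11, while TLR4 also drives TNF, pro-IL-1β and the HMGB1 release that helps LPS reach the cytosol. At 10 mg/kg, death can require both pathways, which fits both your knockout results.

Within your animal protocol, pilot doses around 25 mg/kg in PBS in all three genotypes, since the threshold may shift with colony and LPS lot. Choose the lowest that reliably brings Tlr4 knockouts to endpoint, and confirm that Casp11 knockouts keep an advantage. Only about a quarter may survive, but don't lower the dose to improve that. Watch beyond 48 hours, because Tlr4 knockouts succumb later.

The second possibility is that priming was too weak or mistimed. Wild types get a second boost from LPS itself, whereas the knockouts depend entirely on poly(I:C), and a spleen band doesn't establish induction in lung or liver. Compare your poly(I:C) dose, route and molecular weight, plus the LPS serotype, with the protocol you followed. Third is background or microbiota, particularly if the lines aren't on the same substrain or came from separate colonies.

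If the higher dose fails, run a short terminal experiment. Take three or four primed mice per genotype, plus Tlr4 knockouts given poly(I:C) alone. Follow temperature, then collect plasma for IL-18, and lung, liver and spleen for caspase-11 and cleaved gasdermin D, four to six hours after LPS. IL-18 is useful because it depends less on priming than IL-1β does.

Low caspase-11 outside the spleen means you should fix priming. Good expression with little cleavage points to insufficient cytosolic LPS. Cleavage comparable to wild type in mice that stay well suggests lethality needs TLR4's other outputs. Use littermates or cohoused mice for the repeat.

Before any of that, check the pilot's weights and clinical scores, since a dip and recovery would suggest you're near threshold. Your current model is caspase-11-dependent, but a TLR4 blocker could pass as a caspase-11 inhibitor in it. If no dose kills Tlr4 knockouts while leaving Casp11 knockouts an advantage, survival can't separate the two pathways in your colony.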